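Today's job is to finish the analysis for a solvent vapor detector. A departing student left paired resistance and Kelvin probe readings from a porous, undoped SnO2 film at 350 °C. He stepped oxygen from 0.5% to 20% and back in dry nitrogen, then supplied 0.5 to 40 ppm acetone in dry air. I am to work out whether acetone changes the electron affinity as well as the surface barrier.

Can the oxygen steps serve as my band bending reference? That becomes doubtful on flame-made, undoped γ-WO3, where resistance and work function can trace a non-monotonic curve, perhaps because oxygen adsorbs in molecular form and changes the dipole layer. This film is SnO2. In dry gas at this temperature, it shows the classical behavior in which adsorbed oxygen takes up electrons and raises the barrier. I will use the ordinary calibration.

First, I will take the settled resistance R and contact potential at each step, converting the latter to work function changes, Δφ, with our probe's sign convention.

Second, I will make the routine plots against oxygen concentration. Both quantities should increase and then retrace their values on the way down, which also checks for drift.

Third, I will regress ln R on φ for the oxygen steps and look over the residuals. The slope is 1/(m_ref·kT). At 350 °C, kT is about 54 meV, so a tenfold resistance change corresponds to about 124 meV times m_ref.

Fourth, I will express every acetone point relative to the dry air baseline. Its band bending contribution is qΔVs = m_ref·kT·ln(R/R_air), which is negative when resistance falls.

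Fifth, I will subtract to obtain the affinity change, Δχ = Δφ − qΔVs. This takes the bulk Fermi position as unchanged, so I will confirm that the baseline recovers after exposure, as I would for any sensor.

Finally, I will carry the probe noise and the slope uncertainty into error bars and plot Δχ against acetone concentration. Values indistinguishable from zero will mean that band bending accounts for the response within our resolution. A reproducible departure will indicate an affinity change, and I will report it as such. The student's measurements are the right ones for this question.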